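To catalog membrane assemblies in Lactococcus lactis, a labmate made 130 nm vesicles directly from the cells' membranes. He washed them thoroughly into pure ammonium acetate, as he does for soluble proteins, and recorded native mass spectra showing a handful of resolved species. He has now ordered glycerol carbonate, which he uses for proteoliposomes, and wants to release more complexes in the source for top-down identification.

He should try ordinary glycerol before opening that bottle. Strong superchargers make sense for proteoliposomes, where each protein may come with 1,000 lipids. Cell membranes typically carry only 30–50, so a gentler agent should achieve release. They also aggregate readily, and extra charge alone will not keep a spray alive through about 2,000 microscans of fragment averaging. Glycerol, which his usual washing is designed to remove, supplies both mild supercharging and membrane stabilization.

His next sample should contain 5% (v/v) glycerol, 500 mM ammonium acetate and roughly 300 μg/mL total protein. Reasonable initial settings are −160 V desolvation, 300 °C and about 5 V in the collision cell.

He should rerun the additive-free preparation alongside it, holding emitter size, position and voltages constant. If glycerol resolves more complexes and sustains the signal, he can move on to combined electron-capture and collisional fragmentation. That check matters because 5% is only a working value, and glycerol has not been shown directly to outperform stronger agents.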